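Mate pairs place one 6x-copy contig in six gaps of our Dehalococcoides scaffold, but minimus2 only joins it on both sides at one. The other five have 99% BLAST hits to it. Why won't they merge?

Most likely the repeat contig's tips fit only the gap that merged. A collapsed repeat is built from reads from all its copies, and each tip can run into the flank of just one. Elsewhere, BLAST reports 99% for the aligned part, while minimus2 rejects the overhang. Minimus2 also places each input sequence only once, so even perfect overlaps would fill just one gap.

The quickest test is to see whether the five hits stop short of the repeat's ends, and whether the leftover tips match the merged gap's flanks. If the hits reach the ends, single placement is the likelier cause. I would then proceed as follows:

1. Inspect each gap with nucmer and show-coords. Accept correctly oriented local overlaps above about 95% identity that lead into the gap. Trim the repeat's disagreeing tips and keep the unique flank's sequence there, counting each overlap once. Just raising MAXTRIM from its default of 20 gives less control over what is cut, and pasting the contig in whole imports sequence from another locus.
2. Assemble each gap separately with its own trimmed, renamed copy of the repeat. Putting all six copies in one run invites another collapse or joins between the wrong flanks.
3. Check the overlap length too, since a 99% hit can still fall below the default 40 bases. Lowering OVERLAP to about 20 is reasonable within a single gap supported by mate pairs.
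4. Map the pairs back and check spacing and orientation across all six sites, including the one that merged, since minimus2 may have paired flanks from different loci. A size mismatch suggests a partial copy, tandem copies or extra sequence.

The pasted sequence is a consensus of six copies, which may differ slightly. Recover each copy by assembling the reads whose mates lie in its unique flanks. Where those don't reach, or a gap still won't close, PCR from unique sequence about 200 bases outside each end and Sanger sequence the product. Use that product as the template for internal primers, so one set serves all six. If the repeat is too long for PCR, use nanopore reads.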